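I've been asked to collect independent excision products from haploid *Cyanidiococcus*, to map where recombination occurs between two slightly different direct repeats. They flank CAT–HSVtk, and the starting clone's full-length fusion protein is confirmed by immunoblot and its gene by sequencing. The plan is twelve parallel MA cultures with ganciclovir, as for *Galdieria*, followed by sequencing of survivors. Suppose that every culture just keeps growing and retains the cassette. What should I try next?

A broken or silent marker would be anyone's first guess, but the sequence and blot argue against both.

What hasn't been verified is the pairing of drug and host, which I'd be inheriting from another genus. An intact suicide gene doesn't guarantee death from a particular compound in a new organism. Without that death, uncommon events stay lost among the parental cells.

For me, that would mean no junctions to map, and a temptation to blame the mismatches for blocking recombination. Yet ganciclovir is known to inhibit CAT–HSVtk *Cyanidiococcus* only slightly, however well it serves in *Galdieria*. With no known cause, I have no grounds to expect a higher dose to rescue it.

I'll change to 5-fluoro-2′-deoxyuridine (5-FdU), and might as well do so from the start. Each culture gets 10 µg/mL in MA without chloramphenicol, with wild-type and untreated controls and a small twofold dose series for this clone. At day 7 I want most marked cells dead and wild type alive. Outgrowth normally comes around day 21, though imperfect repeats might delay it. I'll take one clone per flask, and sequence it once PCR and chloramphenicol sensitivity confirm excision.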